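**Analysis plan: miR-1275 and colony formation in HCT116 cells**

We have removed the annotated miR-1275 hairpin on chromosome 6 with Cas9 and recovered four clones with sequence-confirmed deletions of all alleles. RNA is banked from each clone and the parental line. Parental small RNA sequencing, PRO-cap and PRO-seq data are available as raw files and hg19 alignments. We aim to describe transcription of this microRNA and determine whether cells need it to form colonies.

The usual analysis would count reads at the annotated gene and treat the clones as nulls, which assumes a single source. However, hg19 lacks most ribosomal DNA (rDNA), and miR-1275, like miR-4466, also matches transcribed rDNA. Chance matches number about 2G/4^L for genome size G and sequence length L, giving roughly 0.4 for this 17-nucleotide RNA.

1. **Measure the mature RNA first.** This step governs the interpretation. We will compare clones with parental cells by RT-qPCR, using a synthetic RNA pool lacking miR-1275 as the blank. Its origin is disputed and results across laboratories are mixed, so complete loss is a real possibility in our line.

2. **List candidate sources.** We will search a telomere-to-telomere assembly using only the mature sequence, as the annotated flanks could hide other matches.

3. **Recover discarded reads.** We will realign raw files without rDNA filtering and keep multimappers. Our counting reference will hold the annotated locus, housekeeping controls and one full rDNA unit of about 45 kilobases, including the intergenic spacer. Counts on that unit represent many copies combined.

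4. **Locate transcription.** We will compare PRO-cap starts and PRO-seq 3′ ends on the appropriate strand, assigning loci through reads that extend outside the common sequence. The main alternative is the 50-nucleotide spacer promoter transcript spanning miR-1275 and miR-6724. Its presence would establish transcription only.

5. **Resolve obscured candidates.** Ribosomal precursor signal overwhelms run-on data within the transcribed spacer. Any match there will require NET-seq with α-amanitin and rRNA depletion, scored for reproducible peaks about 50 nucleotides wide with predicted hairpins. We will verify all boundaries in a second cell type.

6. **Estimate survival and interpret growth.** The surviving fraction is mature output from other sources divided by total mature output, estimated from blank-corrected clone and parental levels. Copy number cannot replace this measurement, because repeats vary in number and many are silent. Nor can Dicer or Microprocessor depletion, which rDNA-matching RNAs may survive. If miR-1275 disappears, we will analyse the clones as nulls. If it persists, normal colony formation will not show that it is dispensable.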